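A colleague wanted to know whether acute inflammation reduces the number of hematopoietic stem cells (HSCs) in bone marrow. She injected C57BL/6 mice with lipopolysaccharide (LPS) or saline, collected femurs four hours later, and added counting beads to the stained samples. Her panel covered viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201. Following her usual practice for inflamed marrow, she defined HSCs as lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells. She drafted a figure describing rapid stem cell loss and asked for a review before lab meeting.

Mouse HSCs lose much of their surface CD201 within four hours of LPS, while the number in the conventional Sca-1-based gate holds steady. Her gate therefore misses cells that are still in the bone. Avoiding Sca-1 was understandable, because inflammation can induce it on progenitors, but at this hour the replacement creates false depletion. If the share of HSCs staining for CD201 halves, half the pool seems to vanish. Requiring both markers has the same flaw.

She can repair the analysis with her existing files, treating both groups alike.

1. Take live, single, lineage-negative events, then c-Kit⁺ Sca-1⁺ events, then CD48⁻ CD150⁺ events. Count all of these as HSCs, whatever their CD201 signal. This is the essential correction.
2. Divide HSC events by bead events, multiply by the beads added, and divide by the fraction of the femur's marrow stained to obtain HSCs per femur.
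3. Set the CD201 boundary with a fluorescence-minus-one control. Report the positive percentage, the intensity, and the positive and negative counts separately from the total.
4. Compare the subsets. If negatives rise as positives fall and the total holds, the figure should describe a change of phenotype.
5. Overlay Sca-1 and c-Kit between groups. If they shift and the total also changes, count with and without Sca-1 to look for progenitors entering the gate.

She should not dismiss the negatives as contaminants. In unchallenged mice, CD201⁻ HSCs engraft less well and favor myeloid output, but they can make multiple lineages and regenerate both subsets. Any claim about functional numbers would need transplantation.

Support for the stable gate is narrow, covering four hours after 35 μg of intraperitoneal LPS in C57BL/6 mice. Other conditions call for a pilot time course, since Sca-1 induction may inflate counts. Adding a 24-hour group would also let her check that CD201 returns.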